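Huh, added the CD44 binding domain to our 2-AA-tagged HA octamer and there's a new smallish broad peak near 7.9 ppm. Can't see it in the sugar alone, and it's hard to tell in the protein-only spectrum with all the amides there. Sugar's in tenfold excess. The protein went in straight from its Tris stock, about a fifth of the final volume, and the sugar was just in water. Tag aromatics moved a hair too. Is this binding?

My best bet is a pH change from the Tris. The 7.9 ppm peak may well be the tag's aniline NH, which can be lost to water exchange in mildly acidic solution and emerge as the pH rises, probably because it exchanges through protonation. Your sugar was unbuffered, and 2-AA's aromatic shifts depend on the protonation of its carboxyl group, so the small movement isn't yet evidence of binding. The peak could also be a shifted or broadened tag aromatic or sugar acetamido NH, protein amide signal, or imidazole carried over if you used a nickel column.

The quickest test is to make the same sugar sample with one fifth protein-free stock buffer, ideally the concentrator flow-through, and check that its pH matches the mixture. If the peak and shifts reappear, the buffer explains them. To identify the peak, cool that control and raise it to pH 9 to 9.5, where the aniline NH should sharpen and give a TOCSY cross peak to the linker methylene. If the peak doesn't reappear, subtract a protein-only spectrum at matched concentration and settings to see whether it survives.

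To test binding properly, put both partners in the same buffer, say 20 mM phosphate and 50 mM NaCl at pH 6.5 to 7. Run STD with a 20- to 50-fold sugar excess and about 2 s saturation, alongside a protein-free control. CD44 binds short HA weakly enough for this to be suitable. Then add excess unlabeled HA oligomer. Loss of the STD signals supports binding in the HA site, whereas persistent aromatic signals suggest that the tag is sticking elsewhere.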